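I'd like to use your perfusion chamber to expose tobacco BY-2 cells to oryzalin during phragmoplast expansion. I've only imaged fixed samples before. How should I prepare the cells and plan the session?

Use cells three days after subculture, ideally expressing GFP-tubulin. Let them settle for ten minutes on a coverslip coated with poly-L-lysine, then perfuse gently with their own medium at about 25°C. I don't know the chamber's specifications, so check its volume, leaks and exchange time with dye first.

Spend the first session filming untreated divisions every 30 to 60 seconds at low laser power. Around 2 µM FM4-64 will show the cell plate.

For treatment, find an anaphase cell, record five minutes of expansion, then switch to 10 µM oryzalin, with 0.1% DMSO as the control. Microtubules should diminish within minutes, and you can film for another hour.

Use a fresh coverslip each time, and flush or replace the tubing, because oryzalin sticks to plastic. If cells wash away, anchor them under thin low-melting agarose.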